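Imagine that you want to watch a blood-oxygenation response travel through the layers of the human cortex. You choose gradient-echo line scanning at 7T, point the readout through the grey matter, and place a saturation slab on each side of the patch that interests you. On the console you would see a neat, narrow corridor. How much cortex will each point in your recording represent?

Each point is a sum of everything that still gives signal across the slice at that depth, because you have given up phase encoding. Only saturation confines that sum, and two vendor slabs leave a line wider than the corridor you drew. The likely reason is that thick slabs have gradual edges, since transition width scales roughly as thickness divided by time-bandwidth product.

You cannot memorise a correction. Some set-ups turn a 4 mm gap into a line of 7–9 mm, while others need overlapping slabs to get that narrow.

So look at the line. Shim, adjust transmit voltage at the target, and take phase-encoded images with and without saturation. Average ten central profiles, then measure the width at half maximum, the leakage outside it and the signal left at the centre. Watch that last number, because closing the gap suppresses the very tissue you want.

Keep four custom saturation bands, with their pulse programming and roughly tripled SAR, for lines near 4 mm. For your ordinary experiment, start at or just above the intended positive gap and step down to the width you need, entering overlap only while enough centre signal remains.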